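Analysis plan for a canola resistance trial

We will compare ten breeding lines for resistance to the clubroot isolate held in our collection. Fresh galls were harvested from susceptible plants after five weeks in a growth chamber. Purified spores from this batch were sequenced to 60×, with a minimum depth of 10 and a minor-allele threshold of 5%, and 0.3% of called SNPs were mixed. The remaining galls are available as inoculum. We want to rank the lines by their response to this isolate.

We will prepare an ordinary bulk spore suspension from these galls. Further isolation is needed when a gall contains a mixture of genotypes, whose combined reaction can conceal the races present. In that case, raising isolates from individual washed host cells is an efficient remedy. This batch, however, has only 0.3% mixed calls under filters that retain mixtures, which is within the acceptance level of about 1%. Another isolation round would cost at least five weeks for no expected benefit.

1. We will wash the galls, homogenize them in water and filter the slurry through cheesecloth. A portion of tissue will be stored as a record of the material tested.
2. We will count resting spores with a hemocytometer and adjust the suspension to ten million per milliliter. All lines will receive the same preparation.
3. We will inoculate week-old seedlings with equal volumes, using four randomized blocks with twelve plants per line in each. Every block will include a susceptible control and uninoculated plants in separate trays.
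4. Plants will grow at about 20°C in moist potting mix for five to six weeks.
5. A scorer unaware of line identity will grade washed roots from 0, for no galls, to 3, for severe galling.
6. For each line in each block, the disease index will equal 100 times the sum of plant scores, divided by three times the number of plants scored.
7. We will compare lines with a model that includes line and block, and report means with confidence intervals. The run will be repeated if susceptible controls show little disease or uninoculated plants develop galls.

The report will call the inoculum nearly pure, because sequencing can miss rare genotypes. The ranking will apply to this isolate alone, as performance in a field may depend on other races.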